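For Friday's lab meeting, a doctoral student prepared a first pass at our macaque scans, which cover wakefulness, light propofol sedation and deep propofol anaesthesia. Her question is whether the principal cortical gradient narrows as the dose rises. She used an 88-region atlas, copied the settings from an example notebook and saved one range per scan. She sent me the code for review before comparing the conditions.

Add a planned sweep over kernel and density, covering cosine and normalized angle with 10%, 50% and 90% of each row kept. Your notebook uses only normalized angle at 10%, which can conceal narrowing on coarse atlases. Record your primary choice today; cosine at 10% is sensible. Alpha scarcely matters, so keep 0.5.

If any affinity graph is disconnected, make every scan denser. Test doses within each configuration and show all standardized effect sizes. Cosine's advantage remains tentative, so see whether the configurations point the same way.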